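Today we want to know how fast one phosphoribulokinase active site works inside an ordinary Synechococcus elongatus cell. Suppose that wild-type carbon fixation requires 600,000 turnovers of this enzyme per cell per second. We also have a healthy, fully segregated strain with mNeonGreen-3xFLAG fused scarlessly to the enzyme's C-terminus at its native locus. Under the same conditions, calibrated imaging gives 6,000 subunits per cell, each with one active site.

Before dividing, double that count. In this organism, expect this tag to cost a protein about half its abundance, even a Calvin cycle enzyme under its own promoter. Calibration cannot recover molecules that are absent. Wild-type copies equal tagged copies divided by r, the tagged-to-wild-type ratio, so r ≈ 0.5 gives 12,000 sites. Each turns over about 50 times per second, whereas the raw count would suggest 100. The evidence for this factor is thin, so if the rate must be accurate, measure r by mass spectrometry of both strains.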